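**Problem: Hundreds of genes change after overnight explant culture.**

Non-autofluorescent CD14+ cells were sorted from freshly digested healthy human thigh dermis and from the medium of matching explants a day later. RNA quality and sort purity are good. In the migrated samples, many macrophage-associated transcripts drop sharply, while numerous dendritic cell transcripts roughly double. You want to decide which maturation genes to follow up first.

Ranking by fold change is customary, but here it rewards differences between cell types. Digestion releases both CD1c− macrophages and CD1c+ dendritic cells, whereas essentially only the latter emigrate. If macrophages supply half the digest's RNA, an unchanged dendritic-specific gene appears to double.

**Remedy:** Repeat the comparison with CD14+CD1c+ cells sorted from each preparation, including dim positives as judged by separate fluorescence-minus-one controls. Not every laboratory finds this split, so digest the spent explants and verify that CD14+CD1c− cells persist there while being rare in the medium.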